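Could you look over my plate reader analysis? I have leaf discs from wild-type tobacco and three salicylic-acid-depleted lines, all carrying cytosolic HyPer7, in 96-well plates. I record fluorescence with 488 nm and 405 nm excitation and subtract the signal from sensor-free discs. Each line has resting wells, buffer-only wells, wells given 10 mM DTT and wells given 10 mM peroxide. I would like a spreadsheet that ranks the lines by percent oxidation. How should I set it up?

Start by comparing each line's DTT wells with its buffer wells at the same delay. DTT can oxidise HyPer7 after salicylic acid depletion, so individual DTT minima could scramble your ranking. Evidence is limited to Nicotiana benthamiana, making this check essential.

Wherever F488/F405 fails to fall, use cytosolic ascorbate peroxidase expression as the floor, verified against enzyme-free discs. Omit DTT there, since it can oxidise the sensor in peroxidase-overexpressing tissue too. Failing that, give every line the wild-type endpoints, labelled wild-type-referenced, provided maxima are similar. Otherwise, report ratios relative to wild-type buffer wells.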